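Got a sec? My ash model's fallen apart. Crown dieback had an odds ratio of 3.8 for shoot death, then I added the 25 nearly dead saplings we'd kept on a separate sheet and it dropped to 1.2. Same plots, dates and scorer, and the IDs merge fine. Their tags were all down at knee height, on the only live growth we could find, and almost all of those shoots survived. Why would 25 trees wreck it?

Almost certainly because those tags were placed by a different rule. On nearly dead saplings you could only tag whatever had survived, and at knee height that is probably collar sprouts. When very vigorous, these tend to show little leaf necrosis and seldom die by the next spring, even on a badly diseased tree. Why is unclear, and it may not last. You have added 25 trees with the worst crowns and almost no shoot death, right at the end of the range where they have most leverage on the slope.

Plot shoot death against crown dieback with those trees in another colour. If the rest climb and the 25 sit alone at bottom right, that's it. Check leaf counts too: more than about 20 per shoot is a rough marker for these sprouts, worth testing against your own data. Then refit with an indicator for the separate sheet, keeping tree as a random effect if there are several shoots each. The odds ratio should return towards 3.8, though that can't separate shoot type from severity unless some healthier trees also have low tags.

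I'd report 3.8 for ordinary crown shoots, describe the 25 separately, and show the pooled 1.2 as a sensitivity analysis with the reason for the difference.

Next visit, record height, leaf count and shoot origin for every tag, and tag both crown and basal shoots on trees that have both, which lets you test shoot type directly. Check the worst trees in the original set too, as their tags may also have crept downwards onto sprouts.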